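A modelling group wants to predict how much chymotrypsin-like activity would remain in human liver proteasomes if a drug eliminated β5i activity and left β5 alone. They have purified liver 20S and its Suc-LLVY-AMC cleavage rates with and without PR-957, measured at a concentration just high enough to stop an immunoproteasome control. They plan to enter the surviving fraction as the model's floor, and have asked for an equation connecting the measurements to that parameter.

The floor is 1 − f, where f is β5i's true share of activity. To find it, consider what generates the signal.

Let a be the activity share of single intermediates (β1–β2–β5i), and b the combined share of immunoproteasomes and double intermediates (β1i–β2–β5i), which we treat as equally sensitive. Then f = a + b. Define inhibition as I = 1 − treated rate/vehicle rate. If activities add,

I_sample = (1 − a − b)I_standard + a·I_single + b·I_immuno.

Subtract I_standard and define r = (I_single − I_standard)/(I_immuno − I_standard). Normalizing to each reference gives

f_low = (I_sample − I_standard)/(I_immuno − I_standard) = b + ar,

f_high = (I_sample − I_standard)/(I_single − I_standard) = a + b/r.

Single intermediates need more PR-957, so r is below one at a minimal immunoproteasome dose. The proposed floor is then too high by a(1 − r). For a hypothetical a = 0.2 and r = 0.5, that is ten percentage points, which replication cannot remove. The remedy is to bring r close to one while sparing β5.

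First, obtain all four subtypes. Purify single intermediate from standard-proteasome cells strongly overexpressing β5i, and verify complete β5 replacement by mass spectrometry.

Second, titrate these and the liver sample from about 10 nM to 10 µM with matched enzyme concentration and pre-incubation.

Third, choose the dose that fully blocks single intermediate while sparing standard proteasome, or otherwise maximizes the gap between them.

Fourth, give the modellers the interval from 1 − f_high to 1 − f_low. Without single intermediate, use the highest dose sparing standard proteasome and supply only an upper limit for the floor.

Finally, check whether β5i immunodepletion lowers resistant activity. Until then, that activity may include single intermediates.

The sensitivity difference is supported only by limited work on engineered human cells, so measure r yourself. The floor concerns peptide cleavage. It does not count particles, and protein degradation needs separate validation.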